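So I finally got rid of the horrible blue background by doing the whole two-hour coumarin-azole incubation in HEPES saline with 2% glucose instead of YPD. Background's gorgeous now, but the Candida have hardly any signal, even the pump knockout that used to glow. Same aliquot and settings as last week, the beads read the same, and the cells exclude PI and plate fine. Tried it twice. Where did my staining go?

Most likely you lost it by taking away the growth medium. Coumarin azoles can leave even susceptible Candida dark in buffer, with or without glucose, so conditions that suit rhodamine 6G don't carry over. Visible accumulation probably needs growing cells, and HEPES saline with glucose keeps them alive but has no nitrogen to support growth. Extra efflux is unlikely to explain it when the knockout is dark too.

The simplest fix is to label log-phase cells in YPD as before, wash twice quickly in cold HEPES saline and image straight away. Leave glucose out of the washes, since it fuels the pumps. To avoid YPD altogether, try synthetic complete medium made with low-fluorescence yeast nitrogen base, which lacks riboflavin and folic acid, but first check that it labels as well as YPD. Keep the knockout in every run, since dark cells only mean something when it glows.

Less likely candidates are the probe precipitating or sticking to plastic without YPD's peptides, and the change in pH, from about 6 to 6.5 in YPD to probably 7.4.

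To separate them, split one knockout culture between YPD, synthetic medium, your buffer and MES saline with glucose at pH 6, then wash and image them identically. Rescue by MES points to pH, while rescue only by the growth media points to nutrients, provided the probe stays dissolved. Check that by incubating it in cell-free buffer for two hours, spinning, and comparing the supernatant's fluorescence with a fresh dilution. If it drops, use glass or low-binding tubes and add the probe last, at 1% final DMSO.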